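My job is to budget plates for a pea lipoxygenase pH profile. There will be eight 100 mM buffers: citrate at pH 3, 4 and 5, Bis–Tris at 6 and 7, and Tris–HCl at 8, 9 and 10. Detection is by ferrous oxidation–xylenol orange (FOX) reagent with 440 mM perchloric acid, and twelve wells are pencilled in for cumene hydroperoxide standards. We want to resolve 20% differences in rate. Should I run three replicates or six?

Before counting replicates, I notice that eight different solutions would all be judged against one reference. If the yield of signal varies between solutions, every repeat of a condition inherits the same error. Averaging then narrows the error bars around the wrong value.

In FOX, the yield does vary with the sample's buffer and pH, even though the acid overwhelms the buffer. No explanation is established. The response climbs with pH within each of these buffers, and in Tris it is about twice as high at pH 10 as at pH 8. That dwarfs the 20% we're after. Six replicates could make a false alkaline optimum highly significant, and straight time courses wouldn't expose it.

The extra wells must therefore go first to a separate curve for every buffer at every pH. A blank and five concentrations up to 80 µM, in duplicate, take twelve wells per condition, or 96 altogether. I'll make enough of each buffer to supply both reactions and standards, and put each curve on the same plate as its samples. Every rate will come from absorbance minus the no-enzyme control, divided by the matching slope. I'll start with three replicates, and use the scatter of those converted rates, together with the uncertainty in the slopes, to decide whether I need six.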